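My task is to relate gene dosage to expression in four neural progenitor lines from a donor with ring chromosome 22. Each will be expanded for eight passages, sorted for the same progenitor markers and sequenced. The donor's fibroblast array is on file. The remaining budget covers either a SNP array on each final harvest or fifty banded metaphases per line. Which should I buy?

Uneven differentiation is the obvious worry, but sorting on common markers largely deals with that.

I am more concerned about treating a structure's presence as proof of its contents. A circular chromosome can lose material and still look circular, probably because its copies get entangled, break and rejoin. In iPSCs, extensive losses can occur despite stable donor fibroblasts and rings in every spread. Whether expanding progenitors behave likewise is a suspicion I need to test.

Banding would leave me taking dosage from the fibroblasts, so I could mistake a newly deleted stretch for repression of two intact copies. It also samples only dividing cells, whereas my RNA will come from the whole sorted population.

I'll buy the arrays, since banding and the donor profile together cannot tell me each line's copy number at harvest. I'll divide each sorted sample between DNA and RNA, turn log2 ratios L into copies with C = 2 × 2^L, and assign whole numbers only where they fit within noise. I'll also look for two copies with chromosome-wide homozygosity, which would indicate that a duplicated homologue has replaced the ring.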